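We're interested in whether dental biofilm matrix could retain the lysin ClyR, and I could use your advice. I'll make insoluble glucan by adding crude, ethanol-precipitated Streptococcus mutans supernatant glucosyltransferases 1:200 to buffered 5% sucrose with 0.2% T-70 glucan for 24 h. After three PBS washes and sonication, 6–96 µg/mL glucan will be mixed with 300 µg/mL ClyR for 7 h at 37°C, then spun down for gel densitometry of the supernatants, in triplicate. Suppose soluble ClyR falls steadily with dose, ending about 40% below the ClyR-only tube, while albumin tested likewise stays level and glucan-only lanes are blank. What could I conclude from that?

You could conclude that insoluble glucan pulls ClyR out of solution, with some selectivity, supporting the idea that biofilm matrix could retain it.

The ClyR-only tube accounts for spontaneous precipitation and tube losses, and level albumin argues against general protein trapping. Could leftover proteins from the crude enzyme be capturing it instead? A 40% drop is 120 µg/mL of ClyR, more than the entire mass of glucan added. After a 1:200 dilution and three washes, extract protein should be only a small fraction of that material, so it would have to bind many times its own weight. That is implausible, leaving the glucan as the reasonable explanation.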